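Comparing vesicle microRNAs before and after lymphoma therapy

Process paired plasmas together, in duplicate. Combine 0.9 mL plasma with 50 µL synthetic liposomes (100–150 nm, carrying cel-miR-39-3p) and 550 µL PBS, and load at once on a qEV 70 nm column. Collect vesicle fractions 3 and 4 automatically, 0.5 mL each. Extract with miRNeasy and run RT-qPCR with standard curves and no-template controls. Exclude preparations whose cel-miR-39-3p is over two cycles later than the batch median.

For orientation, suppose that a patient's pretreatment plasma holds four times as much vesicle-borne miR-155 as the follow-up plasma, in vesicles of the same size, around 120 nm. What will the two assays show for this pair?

I have two signals to follow here: miR-155, which depends on the patient's vesicles, and cel-miR-39-3p, which is added equally to both plasmas.

My first question is whether the liposomes could elute apart from the natural vesicles, since collecting only two fractions would make a shift matter. The column separates by size, though, and 100–150 nm liposomes bracket the 120 nm vesicles. Both are largely excluded from the resin and should emerge together near the front. Immediate loading also leaves little time for plasma to destabilize the liposomes and expose their RNA. Their absolute recovery could differ somewhat from that of the vesicles, but it would have to differ between the two plasmas to mislead me, and I see no reason to expect much of that.

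I also wonder about the 1.5 mL load, which is generous for a small column and will broaden the peak. Collecting 1 mL will leave some vesicles behind. However, with equal loads and equal vesicle sizes, the same proportion should be lost from each sample, preserving the ratio. Could miR-155 bound to Argonaute or HDL dilute the difference? A background equal to the follow-up vesicle signal in both samples would reduce fourfold to 2.5-fold. Those carriers are much smaller and elute later, so that much carryover into these early fractions seems unlikely.

I therefore expect about four times as many miR-155 copies in the pretreatment preparation, provided both lie within the standard curve's quantifiable range. That means a Cq about two cycles earlier than at follow-up, or about 2.2 cycles at 90% efficiency. The cel-miR-39-3p assay should give nearly the same Cq in both, so neither should be excluded, and normalizing to it should leave the roughly fourfold difference intact.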